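A jar of soil given glucose can release less carbon dioxide from its own organic matter while producing more ammonium. Possibly the microbes respire the sugar but keep dismantling organic matter for nitrogen, so the gas alone may falsely suggest slower decay. In general, a downstream output can decline without the upstream process declining.

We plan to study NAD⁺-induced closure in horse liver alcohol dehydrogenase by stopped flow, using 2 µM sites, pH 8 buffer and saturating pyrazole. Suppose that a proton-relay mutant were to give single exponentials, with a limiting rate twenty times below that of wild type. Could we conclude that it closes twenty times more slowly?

This rate also depends on something downstream that the perturbation can reach.

| Role | Soil | Enzyme |
|---|---|---|
| Perturbation | Glucose | Relay mutation |
| Process sought | Decomposition | Closure |
| Reporting step | Respiration | Deprotonation after pyrazole binds |
| Tempting inference | Slower decay | Slower closing |

The conclusion would be premature, because closure could be nearly normal. Saturation removes the wait for pyrazole to bind, but leaves the first-order proton loss, which this mutation can make limiting.

To decide, follow tryptophan quenching in both proteins with pyrazole, caprate (already ionized) and 4–30 mM trifluoroethanol (no adduct), varying NAD⁺ and trap. Closure that precedes trapping must have the same constants throughout. Agreement among traps would support slow closure, whereas a large loss confined to pyrazole would implicate its chemistry. In that event, estimate closure from a global fit of the fastest trap's curves.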